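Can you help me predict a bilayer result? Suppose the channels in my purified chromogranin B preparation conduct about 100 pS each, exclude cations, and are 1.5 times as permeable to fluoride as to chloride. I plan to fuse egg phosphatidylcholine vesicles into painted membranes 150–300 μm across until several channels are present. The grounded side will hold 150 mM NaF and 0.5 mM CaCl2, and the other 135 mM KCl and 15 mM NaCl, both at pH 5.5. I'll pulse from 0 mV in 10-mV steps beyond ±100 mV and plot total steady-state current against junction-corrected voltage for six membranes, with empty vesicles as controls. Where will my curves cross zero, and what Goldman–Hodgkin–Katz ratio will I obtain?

With cations excluded, this is essentially a bi-ionic measurement of 150 mM fluoride against 150 mM chloride. Fluoride leaves the grounded side more readily than chloride enters it, so the chloride side is negative at zero current. At room temperature, the reversal potential is −25.7 mV × ln(1.5), or −10.4 mV.

Because you plot total current, a nonselective bilayer leak would pull that crossing towards zero. A sound painted membrane of this size should leak roughly a few to a few tens of picosiemens, against perhaps 500 pS from five channels. A 20 pS leak would give −10.0 mV and a ratio of 1.48. Halving the reversal potential would require a leak equal to the channel conductance, which would be obvious before fusion and in your controls. Any channel closure at large voltages would bend the ends of the curve, so interpolate from the points near reversal.

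Fluoride chemistry also matters little here. Most of the calcium can precipitate as CaF2, but that removes at most 1 mM fluoride, and only about 0.5% of the fluoride is HF at pH 5.5. These losses, and the 1 mM chloride from CaCl2, each shift the prediction by less than 0.2 mV.

Your curves should cross zero at about −10 mV, measured on the chloride side relative to the grounded fluoride side, giving a Goldman–Hodgkin–Katz fluoride-to-chloride permeability ratio of about 1.5.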